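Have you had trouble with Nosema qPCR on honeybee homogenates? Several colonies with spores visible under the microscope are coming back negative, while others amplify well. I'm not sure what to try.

Inhibition is my first suspect, as bee homogenates are well known for it.

1. Rerun the negatives neat and at 1:10, and spike a neat aliquot with positive control. Recovery on dilution or a delayed spike confirms inhibition. Use abdomens only, since heads carry inhibitors, and wash the pelleted spores before extraction.

2. If the spike works, suspect unbroken spores. Bead beat with 0.5 mm glass beads for two to three minutes before proteinase K digestion, using the same homogenate you examined. A good bee control gene doesn't prove spore lysis.

3. Check species coverage, since an assay specific to N. ceranae will miss N. apis, and vice versa. Try both, or genus-level primers.

If they're still negative, recheck the slides at 400× under phase contrast, because yeasts can pass for spores.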